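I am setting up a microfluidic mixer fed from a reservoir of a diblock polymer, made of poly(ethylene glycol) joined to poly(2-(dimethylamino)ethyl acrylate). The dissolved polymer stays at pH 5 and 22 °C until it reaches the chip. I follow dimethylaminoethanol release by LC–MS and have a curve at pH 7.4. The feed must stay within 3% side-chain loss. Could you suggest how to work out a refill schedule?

The natural first move is dividing your rate by 250 for the lower hydroxide concentration. Expect much less protection, roughly sixfold initially and twentyfold later, though your diblock needs checking. Measure the released fraction x in the pH 5 reservoir, several times on day one and daily for a week. Fit the fast and slow phases of −ln(1 − x) separately, since averaging hides early loss. For a cautious interval, divide 0.030, minus existing hydrolysis, by the fast slope's upper confidence bound. Anticipate replacing the whole feed about every two days.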